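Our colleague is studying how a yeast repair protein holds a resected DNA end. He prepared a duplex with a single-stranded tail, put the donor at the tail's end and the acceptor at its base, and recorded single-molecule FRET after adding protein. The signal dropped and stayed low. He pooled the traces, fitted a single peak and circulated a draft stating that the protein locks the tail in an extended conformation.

The measurement is reasonable, but the word "locks" goes beyond it. A tail that curls back to a spot away from the acceptor can also give low FRET. Transfer follows E = 1/[1 + (r/R0)^6], so for a Förster radius R0 of 5.4 nm, a separation r of 7 nm gives under 0.2, whereas 5 nm gives about 0.6. Shifting the acceptor a few base pairs, along and around the helix, can make that much difference.

The essential revision is to add two constructs, with acceptors roughly four and eight base pairs into the duplex and the donor unchanged. He should run all three under the same conditions, each with and without protein, at 100 ms per frame or faster. He should then examine hundreds of separate traces, report what fraction show excursions, and compare the range those traces reach at each position. Excursions should persist after free protein is removed.

Whether this protein permits looping is unknown. For now, the draft should say that no close approach between these labels was detected at his frame rate, leaving other contacts open.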